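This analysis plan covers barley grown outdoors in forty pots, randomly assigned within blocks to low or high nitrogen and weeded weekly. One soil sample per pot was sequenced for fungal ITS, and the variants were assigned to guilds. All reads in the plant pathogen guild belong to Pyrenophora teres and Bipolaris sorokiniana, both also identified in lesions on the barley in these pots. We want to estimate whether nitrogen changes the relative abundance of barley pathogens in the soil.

A pathogen share arises when fungal reads are matched to taxa, the taxa receive lifestyle labels, and everything labelled as attacking plants is added together. The label does not specify which plant. In outdoor pots, a treatment effect can therefore come mostly from one parasite of an overlooked host such as moss, even after weeding and even when that fungus is missing from unplanted pots. Where that is possible, the leading taxa need a host check and the analysis needs repeating without them before any mechanism is offered.

Here, the whole guild consists of the fungi that cause net blotch and spot blotch of barley, and both were found on these plants. No part of the total belongs to a specialist on another host. We will use the ordinary guild analysis and retain both species, however dominant either proves to be.

1. We will inspect extraction blanks and sequencing depth, applying the same quality criteria to both treatments before comparing them.
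2. We will sum the pathogen reads in each pot and divide by its total fungal reads, then plot these shares by treatment and block. The pot is the unit of replication.
3. We will fit a negative binomial model to the summed counts, with nitrogen and block as predictors and the logarithm of total fungal reads as an offset.
4. We will check residuals and dispersion to confirm that the model describes the variation among pots adequately.
5. We will exponentiate the nitrogen coefficient and report it as the ratio of pathogen shares under high and low nitrogen, with its 95% confidence interval and both treatment means.

A clear difference will be read as a change in the relative abundance of barley pathogens, making explanations such as altered tissue supply worth testing. Claims about absolute fungal biomass or disease severity would require their own measurements.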